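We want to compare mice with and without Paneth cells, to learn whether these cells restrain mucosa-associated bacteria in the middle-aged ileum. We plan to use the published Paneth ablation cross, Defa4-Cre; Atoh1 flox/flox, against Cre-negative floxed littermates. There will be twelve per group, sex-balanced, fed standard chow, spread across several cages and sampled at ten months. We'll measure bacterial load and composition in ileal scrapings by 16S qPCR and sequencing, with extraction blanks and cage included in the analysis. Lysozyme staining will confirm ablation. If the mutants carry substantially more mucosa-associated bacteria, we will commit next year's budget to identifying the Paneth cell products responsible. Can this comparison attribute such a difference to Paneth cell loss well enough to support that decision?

Your qPCR will count bacterial DNA in whatever comes off with the scraping, including mucus, so an increase could reflect either less killing or a changed surface for bacteria to occupy. Littermates, balanced sexes and several cages address background and housing effects, while the blanks address reagent contamination. Sharing microbes between cagemates would tend to shrink a difference, and lysozyme staining will reveal failed ablation.

The harder question is whether Paneth cells are all that these mice will lose. Atoh1 is also required to make goblet and enteroendocrine cells, so specificity depends on the deletion staying within the Paneth lineage for ten months. Recombination in a short-lived cell would wash out. However, Paneth-lineage cells can regain stem cell behavior, particularly after injury or inflammation, and any deletion reaching a stem cell is heritable. Such events could accumulate as crypts that produce no secretory cells at all. Specificity in young animals would not exclude this in middle age.

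I don't know how extensive that would be in your mice, but goblet cell loss would weaken the mucus barrier and could produce exactly the increase you are looking for. Lysozyme would be absent in either case, the Cre-negative controls would be normal, and sequencing would not separate the explanations. You could then spend a year seeking Paneth products to explain a mucus defect.

The comparison alone therefore cannot support that commitment. Run the cross, but reserve an unscraped, Carnoy-fixed piece of adjacent ileum from each ten-month animal and stain for MUC2, scoring goblet cells and mucus over enough length to catch patchy loss. Commit the budget if the bacterial increase occurs in mutants whose goblet cells and mucus are preserved.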